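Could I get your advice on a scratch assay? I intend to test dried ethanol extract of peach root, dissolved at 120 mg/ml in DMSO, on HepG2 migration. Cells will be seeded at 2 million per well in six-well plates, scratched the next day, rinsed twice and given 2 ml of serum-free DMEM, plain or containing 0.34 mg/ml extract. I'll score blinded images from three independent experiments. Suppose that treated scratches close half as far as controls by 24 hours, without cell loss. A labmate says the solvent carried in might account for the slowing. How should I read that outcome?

The solvent question comes down to the dilution. Going from 120 mg/ml to 0.34 mg/ml is about 350-fold, so each treated well receives roughly 5.7 µl of stock in 2 ml, or 0.28% DMSO. Your plain-medium controls have none, so it is a real difference between the groups, but a small one.

To explain your result, that concentration would have to halve scratch closure within a day. HepG2 cells generally tolerate DMSO up to about 0.5% over this period with little change, and marked effects on growth or movement are more typical at around 1–2% and above. Serum-free medium may make cells somewhat more sensitive, but a twofold slowing at 0.28%, with the monolayer intact, is very unlikely. Since you have not started, adding 5.7 µl of DMSO to the control wells is an easy way to match them, though I would not expect it to change the conclusion.

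The rest of the design supports a migration reading. Removing serum limits the contribution of proliferation, the lack of cell loss argues against overt toxicity, and blinding protects the scoring. Express closure relative to each scratch's starting area and use the three experiments as your replicates.

If the difference holds across them, read it as the peach root extract slowing HepG2 scratch closure by about half at 0.34 mg/ml over 24 hours, consistent with reduced migration.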